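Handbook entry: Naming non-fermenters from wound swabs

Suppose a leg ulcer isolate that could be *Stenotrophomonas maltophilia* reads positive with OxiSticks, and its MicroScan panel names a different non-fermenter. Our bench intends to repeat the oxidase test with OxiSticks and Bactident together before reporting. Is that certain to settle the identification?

It settles some cases, and others need an independent identification.

1. Look up the existing well results under both oxidase entries. Oxidase forms part of the biotype code, so a positive entry alone can rename *S. maltophilia*. A name change shows that the entry matters without showing which is correct.
2. Apply both products to one fresh sheep blood agar culture, with controls, and read them blind at their specified times. Some *S. maltophilia* isolates read positive with OxiSticks and then negative with Bactident. The products probably differ, but testing them together is what separates that from a one-off error.
3. If both are negative, use the oxidase-negative biotype, counting 85% or more as high probability. This pair points to the conditions of the first test.
4. If they disagree, hold the oxidase-negative name as provisional, since wrong names can score highly too. Repeatable disagreement implicates the product or lot.
5. If both are positive, leave the identity open, as this suggests a real reaction or a shared culture effect.
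6. Record both readings so that the decision can be traced. Unless both are negative, confirm by another method, such as MALDI-TOF.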